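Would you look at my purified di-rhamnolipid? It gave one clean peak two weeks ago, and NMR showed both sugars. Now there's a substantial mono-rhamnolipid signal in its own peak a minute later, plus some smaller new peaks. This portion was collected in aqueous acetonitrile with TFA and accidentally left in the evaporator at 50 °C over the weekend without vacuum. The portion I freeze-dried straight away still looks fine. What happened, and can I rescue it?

Almost certainly the TFA hydrolysed it. A weekend at 50 °C in aqueous acid can remove the outer rhamnose, giving mono-rhamnolipid, which elutes later on reversed phase. The smaller peaks probably reflect further sugar loss or ester cleavage. The separate retention time rules out in-source fragmentation, and the healthy freeze-dried portion points squarely at the heating.

You can't reverse the reaction, but you can recover the surviving di-rhamnolipid. If it is still in solution, cool it, bring it to pH 5 to 6 with dilute ammonium bicarbonate and freeze it until you are ready. Avoid overshooting, because base cleaves the ester. If it has dried, assume acid remains and treat it the same way after redissolving.

Run a little beside the good portion by negative-mode LC-MS to see how much survives and where the side products elute. Then repeat your purification with 0.1% formic acid in place of TFA. A minute's separation should be ample with modest loads. Freeze-dry the fractions that day, diluting with water so they stay frozen, and store at minus 20 °C.

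Check purity by LC-MS and proton NMR before combining it with anything. If little remains, carry on with the good portion, and keep the mono peak as a handy retention marker.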